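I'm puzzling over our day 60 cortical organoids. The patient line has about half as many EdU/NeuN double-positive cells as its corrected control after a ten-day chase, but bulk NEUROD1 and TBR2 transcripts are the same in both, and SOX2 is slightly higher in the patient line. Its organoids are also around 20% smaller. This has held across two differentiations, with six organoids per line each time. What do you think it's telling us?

My best bet is that the patient cells are slower to become mature neurons, with more remaining as progenitors. That fits the higher SOX2, but the smaller size suggests slower cycling or cell loss too. Unchanged bulk TBR2 and NEUROD1 don't contradict this, since they reflect relative transcript abundance rather than neuronal output.

I'd test these in order, starting with existing sections:

1. Differentiation or maturation is delayed. Costain EdU with SOX2, Ki67, TBR2 and NeuN, scoring each as a fraction of EdU-positive cells. Excess SOX2 and Ki67 suggests delayed cycle exit. If labelled cells have exited but lack NeuN, a 20-day chase will show whether they catch up.

2. Fewer cells took up EdU. If the NeuN fraction among labelled cells is normal, fix organoids straight after a two-hour pulse and compare labelling among SOX2-positive cells.

3. Newborn neurons are dying. Stain for cleaved caspase-3, ideally also three to five days into the chase, since dead cells may be cleared by day ten.

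Count blind in comparable cortical regions, away from the necrotic core, and confirm identity with FOXG1. If sections are ambiguous, flow cytometry of nuclei gives cleaner proportions.

Two differentiations are encouraging, but they are closer to two replicates than twelve. Add a third, ideally with another clone of each line, and check karyotypes before attributing this to the mutation.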